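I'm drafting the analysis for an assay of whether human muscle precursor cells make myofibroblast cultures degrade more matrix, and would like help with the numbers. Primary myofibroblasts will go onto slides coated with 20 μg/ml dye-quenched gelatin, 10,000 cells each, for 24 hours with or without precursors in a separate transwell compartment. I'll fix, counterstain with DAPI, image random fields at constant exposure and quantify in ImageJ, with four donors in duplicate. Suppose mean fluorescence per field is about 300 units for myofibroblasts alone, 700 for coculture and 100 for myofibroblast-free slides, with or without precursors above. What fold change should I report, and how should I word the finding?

Subtracting background gives (700 − 100)/(300 − 100), or threefold. Calculate this for each donor after averaging duplicates, and take the confidence interval from the four log ratios.

Could the precursors just be increasing myofibroblast numbers? Tripling the accumulated signal that way would take well over one extra doubling within 24 hours, which is implausible for primary cells dividing daily at best. Your question also concerns whole cultures, so some extra growth wouldn't undermine it.

Threefold stands. I would write: “Transwell coculture with human muscle precursor cells increased gelatin degradation by myofibroblast cultures approximately threefold over 24 hours (background-subtracted fluorescence, four donors). Precursors alone gave no signal above background.”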